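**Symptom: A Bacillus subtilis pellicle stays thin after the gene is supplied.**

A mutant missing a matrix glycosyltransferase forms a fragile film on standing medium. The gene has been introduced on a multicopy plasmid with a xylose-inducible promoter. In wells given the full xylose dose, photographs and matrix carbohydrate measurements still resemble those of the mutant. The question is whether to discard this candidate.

**Remedy:** Test the strain without xylose before discarding anything. Background expression from many plasmid copies may rebuild the matrix, whereas full induction may overshoot and impair it. Induced mutant wells alone cannot separate an overdose from an ineffective gene.

Give both parent and mutant either the construct or the bare plasmid. From xylose-free starters, seed wells with no, intermediate and full xylose. Omit glucose, which can repress background expression. Track growth in parallel wells, sample at equivalent stages and normalize carbohydrate to cell density. Within each dose, percent rescue equals 100 × (mutant with gene − mutant with bare plasmid)/(parent with bare plasmid − mutant with bare plasmid).

Accept consistent recovery without xylose as complementation. If inducing the gene weakens the parent's matrix or growth relative to bare plasmid, that dose cannot rule the candidate out. Otherwise, raise xylose until rescue is adequate. Should all doses fail, integrate one copy with its native promoter.

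This caution rests on sparse evidence from another bacterium, and your gene may need xylose, so always run both conditions.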